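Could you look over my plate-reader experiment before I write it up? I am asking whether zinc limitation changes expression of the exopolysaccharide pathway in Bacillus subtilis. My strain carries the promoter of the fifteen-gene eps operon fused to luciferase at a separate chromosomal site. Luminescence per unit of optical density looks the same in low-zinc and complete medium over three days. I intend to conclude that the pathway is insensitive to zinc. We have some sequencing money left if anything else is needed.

Spend that money on RNA-seq with a separate count for each eps gene. Your reporter follows initiation at one promoter. It cannot see internal promoters, termination within the operon or unequal decay along the RNA, so native transcripts could fall or rise while the light stays constant. Using it for the whole pathway makes the same assumption as measuring just one gene.

First, annotate all fifteen genes by role, including sugar transfer, modification, export and regulation.

Second, grow independent cultures in both media. Harvest at a fixed hour each day as limitation develops, and again after restoring zinc, because responses may come on different days.

Third, split each harvest to measure RNA, polysaccharide per cell and a stress indicator such as slowed growth. Keep recording luminescence. Allow for physiology trailing the transcripts.

Fourth, normalize against the whole transcriptome and estimate log2(low zinc/complete) for each gene and day, with confidence intervals. Do not sum reads across the operon, since increases and decreases can cancel and give you another flat line.

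Fifth, test agreement directly. Model log normalized expression using gene, medium, day and all their interactions, with random effects for culture and RNA sample. Look at the interactions that include both gene and medium. Finding that some genes pass a significance cutoff while others miss it is insufficient.

Sixth, for any pair that seems to diverge, ask whether their count ratio within a library changes with zinc. That ratio cancels library normalization error. Confirm unexpected results by qPCR with two amplicons per gene.

Finally, call expression insensitive only if all fifteen intervals exclude a change large enough to matter. If responses differ, present them by gene and identify those that track the polysaccharide.

Evidence for such splits is limited, and your reporter may turn out to follow every gene. Until you have checked, write only that its activity did not detectably change.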